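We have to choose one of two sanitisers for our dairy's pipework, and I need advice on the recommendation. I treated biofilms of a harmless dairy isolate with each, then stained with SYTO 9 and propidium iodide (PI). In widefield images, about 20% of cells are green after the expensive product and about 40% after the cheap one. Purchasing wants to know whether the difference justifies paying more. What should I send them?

Hold the recommendation, because those numbers are ceilings on survival, and two ceilings cannot rank your products. Likewise, the red fractions give only minimum damage. Some SYTO 9 binds around the cell's perimeter and resists displacement by PI. A damaged cell with apparently no nucleic acids left becomes a PI-negative green ring, which widefield imaging presents as live. A sanitiser that empties more cells could thus look weaker.

Start by examining the green cells from both treatments with structured illumination, alongside untreated and killed controls. Experience differs between laboratories and comes mainly from ethanol-treated staphylococci, so check that your isolate forms rings at all.

Using separate channels, divide the cells with green, PI-free interiors by all cells, including rings and red cells. Do this for each product. If half the cheap product's green cells were hollow and none of its rival's were, they would tie.

Also note any red coats around green cells, since widespread extracellular staining would undo both limits. Send purchasing the corrected comparison once colony counts support it.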